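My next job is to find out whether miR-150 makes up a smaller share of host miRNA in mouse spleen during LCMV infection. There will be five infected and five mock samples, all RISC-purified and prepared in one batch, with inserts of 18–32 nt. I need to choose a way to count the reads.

I'll be measuring something about 22 nt long amid other RNAs of similar size. That recalls pulsed-field gels, where two plasmids can share a band and be counted as one until their sequences distinguish them. These spleens will contain viral 5′-end fragments with an added G, whose longer forms pad siRNA counts based on length.

But such confusion requires that size be the only thing telling the species apart. A miR-150 read is identified by its mouse sequence, which a viral terminus doesn't match. My denominator is also assigned by sequence, so the fragments enter neither number.

Ordinary miRNA counting will do. I'll assign reads to annotated mouse miRNAs, divide miR-150 by their total, and compare the groups.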